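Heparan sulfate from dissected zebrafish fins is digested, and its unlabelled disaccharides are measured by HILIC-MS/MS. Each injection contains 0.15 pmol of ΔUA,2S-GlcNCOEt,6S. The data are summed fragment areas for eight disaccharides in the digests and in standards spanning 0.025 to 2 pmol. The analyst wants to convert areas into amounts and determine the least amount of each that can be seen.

Let an injection contain analyte amount x and internal standard amount q. The standard's area is kq. The analyte's area is ax + bq, where a and k are response factors and b describes any signal the spike contributes to that channel. Their ratio is

R = (a/kq)x + b/k = mx + R_blank.

Assuming simple proportionality therefore adds a false amount of about bq/a. This grows with the spike and survives any dilution of the analyte. Ranking analytes by fragility considers only a, whereas b is likeliest to matter for the standard's nearest relative, ΔUA,2S-GlcNAc,6S. Its floor can lie about an order of magnitude above the rest, although that size is poorly established.

Setting x to zero gives the test. Inject replicate spike-only blanks first, then vary q and see whether the raw background area follows. Fix q at the smallest precise level.

Subtracting the blank and cancelling m gives the semi-quantitative estimate

x = x_cal × (R_sample − R_blank)/(R_cal − R_blank),

using a calibrant well above background. Subtraction leaves the blank ratio's standard deviation, s, so detection requires about 3.3s/m and quantification 10s/m. Confirm both with low replicates.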